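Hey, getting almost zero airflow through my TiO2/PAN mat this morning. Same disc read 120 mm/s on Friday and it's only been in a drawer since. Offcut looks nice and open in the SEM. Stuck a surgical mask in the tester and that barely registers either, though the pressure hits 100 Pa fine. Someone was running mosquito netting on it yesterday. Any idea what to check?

Check whether the tester is still set up for the netting. A surgical mask should pass easily measurable air at 100 Pa, so your mat is probably fine. Netting needs a high flow range, which on many testers means a large measuring orifice. Your much smaller flow would barely register through that, even though the sample pressure is correct.

Go back to Friday's range or orifice, or step down until the reading sits mid-scale. If the orifice is swapped by hand, make sure the one fitted matches the one selected. Check the test head area and units too. On a 20 cm² head, 120 mm/s is about 14 L/min, which tells you what range you need. Yesterday's user may be able to tell you what they changed.

If that's all correct, look for a loose, pinched or lint-blocked tube at the flow sensor, or an open bypass valve, then zero it with the fan off.

Run the calibration plate, or the mask, before your disc. If the plate still reads low on the right range, the flow sensor needs servicing.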